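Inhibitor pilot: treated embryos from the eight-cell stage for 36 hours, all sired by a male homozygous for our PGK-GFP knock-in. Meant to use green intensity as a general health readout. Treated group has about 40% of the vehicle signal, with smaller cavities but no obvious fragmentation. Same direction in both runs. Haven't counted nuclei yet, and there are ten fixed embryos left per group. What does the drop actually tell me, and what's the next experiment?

The drop tells me there is less GFP signal, but not that the embryos are less healthy. With smaller cavities, my best bet is delay, since paternal PGK-GFP may still be ramping up. Its onset can follow the host gene's, so I'll check whether that gene comes on during treatment, when a short lag could cost much of the signal. Reduced transcription or translation, or toxicity, could also do it.

First I'll stain the ten fixed embryos per group with DAPI and CDX2, count nuclei blind, and plot background-subtracted total GFP against cell number. If both groups share a curve, delay is enough to explain it. Lower GFP at matched counts suggests an expression effect, possibly specific to that locus, while normal counts with small cavities point to cavitation.

Next I'll run vehicle and three doses, about 20 embryos each, with a washout arm and imaging at 24, 36 and 48 hours. Catching up would support reversible delay. Cell number and cavitation timing become my health readouts.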